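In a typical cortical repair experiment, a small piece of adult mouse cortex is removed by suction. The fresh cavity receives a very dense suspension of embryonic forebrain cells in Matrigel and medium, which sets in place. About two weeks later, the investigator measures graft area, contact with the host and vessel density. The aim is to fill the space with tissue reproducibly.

Question 1. What is the conventional way to choose the mix, and why does it fall short?

Answer. Investigators aim above the firm-gel threshold of 3-4 mg/mL protein, often using 50% Matrigel. The surplus offers no protection here, because even Matrigel-to-medium ratios of 1:2 and 1:3 tend to yield grafts of unpredictable size that meet the host incompletely.

Question 2. What should be prepared instead?

Answer. Suspend about 500,000 cells/µL in cold 1:4 mix. Once bleeding has stopped, fill the cavity and give it 10-30 minutes to gel before covering it. Although it contains only about 2 mg/mL protein, this carrier retains the cells and favors even filling. Support from the walls and the cells themselves is a plausible but untested reason.

Question 3. Is that ratio always best?

Answer. No. A 1:5 mix tends to make smaller grafts that may be better vascularized, and the evidence is sparse and inconsistent across laboratories. Test 1:3, 1:4 and 1:5 with your own lot. At two weeks, assess size, variability and gaps, then judge vessel density against the other hemisphere.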